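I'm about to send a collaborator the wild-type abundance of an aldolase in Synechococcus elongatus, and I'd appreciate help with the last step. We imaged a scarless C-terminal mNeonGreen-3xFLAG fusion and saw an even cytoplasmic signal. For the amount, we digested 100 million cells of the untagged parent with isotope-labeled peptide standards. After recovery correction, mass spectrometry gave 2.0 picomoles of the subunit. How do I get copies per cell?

Use the ordinary conversion. Had you counted the fluorescent fusion, I would provisionally double the result, because that tag tends to lower protein levels in this organism. Your amount came from the untagged parent, so the tag cannot have affected it.

Multiply 2.0 × 10⁻¹² moles by Avogadro's number, 6.022 × 10²³ per mole, and divide by 10⁸ cells. That gives about 12,000 subunits per cell. Send that figure with the growth conditions and the usual uncertainty from your standards, recovery and cell count.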